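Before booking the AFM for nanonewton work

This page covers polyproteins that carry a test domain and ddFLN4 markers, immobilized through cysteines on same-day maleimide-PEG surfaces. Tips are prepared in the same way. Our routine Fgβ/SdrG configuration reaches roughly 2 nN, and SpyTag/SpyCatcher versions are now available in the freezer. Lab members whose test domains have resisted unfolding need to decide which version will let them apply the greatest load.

Maleimide-thiol anchors become stronger when their rings hydrolyze, and tension promotes that reaction.

1. Default to Fgβ/SdrG, because repeated pulls probably strengthen its anchors.
2. Expect less force from SpyTag and keep your usual cantilever, since each tether fails on its first pull, probably with its rings still closed.
3. If you require SpyTag, try mildly alkaline hydrolysis after coupling on both tip and surface, as either end can fail. Confirm that the markers remain folded.
4. Compare treated and untreated anchors using one construct at matched loading rates, because the explanation and remedy remain unproven.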